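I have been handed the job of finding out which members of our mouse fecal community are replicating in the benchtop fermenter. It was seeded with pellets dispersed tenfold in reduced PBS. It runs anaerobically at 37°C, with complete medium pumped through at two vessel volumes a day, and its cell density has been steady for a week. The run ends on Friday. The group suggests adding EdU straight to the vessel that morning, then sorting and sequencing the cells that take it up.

My first question is whether the cells will be making DNA during the pulse. Fecal bacteria held in nothing but their own buffer-diluted supernatant give essentially no signal, probably because it cannot support replication. That setup needs an equal volume of reduced rich broth.

This vessel, however, is continuously fed. Its density holds steady while cells are being washed out, so the population must be dividing to replace them. The PBS from the inoculum is long gone. Extra broth would only disturb the conditions I was asked to describe, and I will follow the group's suggestion.

1. I will withdraw a starting sample for sequencing and another for the no-EdU control, which I will keep warm and anaerobic.
2. I will bring the vessel and its feed to 20 µM EdU and let it run for three hours.
3. I will harvest the cells and fix both samples in 40% ethanol, keeping oxygen out until then.
4. I will click both with 5 µM far-red azide, wash them and counterstain with SYBR Green.
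5. I will divide positive events by all DNA-stained cells and subtract the corresponding control value to get the labeled fraction.
6. I will estimate sorting time as the number of cells I need divided by the product of labeled fraction, event rate and recovery.
7. I will sequence the starting sample, the whole community after the pulse, the sorted positives and the sheath fluid. Enrichment will be judged against the whole community after the pulse, and the sheath fluid will reveal contaminants.

My report will describe replication in this fermenter. Some bacteria grow without taking the label, so before calling any missing taxon inactive, I will check that a growing isolate of it can label.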